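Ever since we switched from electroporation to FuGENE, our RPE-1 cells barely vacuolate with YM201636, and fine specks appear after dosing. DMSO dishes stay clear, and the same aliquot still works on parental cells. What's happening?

The likeliest explanation is that residual FuGENE is making the YM201636 precipitate, leaving too little free drug. It has limited aqueous solubility and can readily come out of solution with transfection reagents. The clear DMSO dishes suggest that the specks require the compound. The parental result clears your aliquot.

Another possibility is that the medium changed with the method. If you now dose in Opti-MEM or low serum, the drug may dissolve less well. Transfection stress could also blunt vacuolation, but wouldn't readily explain the specks.

For the next attempt:

- Remove the transfection medium and wash at least three times with warm complete medium before dosing, since a single change leaves residue. Wash controls identically. You can allow several hours or overnight for recovery, but don't rely on waiting to replace the washes.
- Mix the drug thoroughly into fresh, warm complete medium at about 0.1% final DMSO, then exchange it onto the cells. If specks return, add more washes. Avoid raising the dose, which encourages precipitation.
- Alongside, add drug to cell-free wells containing complete medium, transfection medium alone, or transfection medium with FuGENE and DNA. Specks only with complexes implicate carryover, while specks in both transfection media implicate the medium.

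If the specks disappear but the cells still respond poorly, compare FuGENE alone, empty vector and your construct, using parental cells as the positive control. That will tell you whether to wash more and reduce the reagent, or lower the expression level. Failing that, try 100 nM apilimod or return to electroporation.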